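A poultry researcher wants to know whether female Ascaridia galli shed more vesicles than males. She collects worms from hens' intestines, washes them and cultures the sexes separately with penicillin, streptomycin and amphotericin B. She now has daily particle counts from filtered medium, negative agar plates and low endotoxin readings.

Question 1. What could her checks have missed?

Mycoplasma can survive those drugs and co-purify with vesicles, inflating counts. Routine agar generally misses it, and it contains no endotoxin.

Question 2. How should she change the culture?

She should add ciprofloxacin at 10 µg/mL to washes and 5 µg/mL throughout culture. These doses come only from Ascaris, so she should first compare contamination, motility and vesicle activity with and without it.

Question 3. Which harvests should count?

She should accept only those passing both plating and a daily mycoplasma assay, such as PCR.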